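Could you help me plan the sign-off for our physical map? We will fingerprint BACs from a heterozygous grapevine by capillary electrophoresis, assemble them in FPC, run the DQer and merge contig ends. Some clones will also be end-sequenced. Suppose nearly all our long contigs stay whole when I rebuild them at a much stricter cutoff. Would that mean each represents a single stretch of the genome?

Clones from different grapevine chromosomes can share enough bands to meet very strict cutoffs. Chimeras can therefore form before end-merging and survive DQing, and most hold even at 1e-60. Neither your supposed result nor a clean merge audit would establish soundness. Here is what I would do.

1. Align repeat-masked BAC ends to the reference, requiring 90% identity over 80% of their length and fewer than 5 hits. Use clones whose two ends lie under 300 kbp apart, consistently oriented.
2. Flag contigs with at least two such clones on each of two chromosomes. This catches only joins between chromosomes.
3. Work out each contig's share of questionable (Q) clones. Its usefulness differs between labs, so compare chimera rates at 20% Q or more with those in low-Q contigs of similar size and anchor count. Try inspecting high-Q contigs first if the excess is clear and rests on more than a handful. Otherwise, screen throughout.
4. Trace flagged joins in the pre-merge build to find the stage needing review.
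5. Manually divide confirmed chimeras that resist 1e-60, following the anchors until each piece occupies one region.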